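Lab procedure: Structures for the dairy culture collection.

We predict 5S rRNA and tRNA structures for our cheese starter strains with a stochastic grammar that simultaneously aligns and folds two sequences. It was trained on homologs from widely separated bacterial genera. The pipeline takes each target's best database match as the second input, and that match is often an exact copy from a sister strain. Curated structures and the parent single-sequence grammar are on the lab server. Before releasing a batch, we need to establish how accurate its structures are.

Do not assume that an exact copy is a harmless partner. The grammar may have learned to associate conservation with pairing, and a copy makes every loop look conserved. Compared with folding alone, expect about as many true pairs but more false ones, costing perhaps five to ten points of positive predictive value (PPV).

1. Train both grammars on one set of structures, so that training differences cannot explain the outcome.

2. Fold each curated target alone, with its own copy, and with a diverged homolog. Score only the target, so that all three runs face the same reference.

3. Record both sensitivity (correct/reference pairs) and PPV (correct/predicted pairs). This is the essential check, because sensitivity does not register surplus pairs.

4. Divide sensitivity by PPV to obtain predicted pairs per reference pair. A higher value for the copy, with level sensitivity, indicates overcalling. A large fall in sensitivity is not expected from this bias and calls for checking the implementation.

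5. Calculate P(base pair unchanged) / [P(first unpaired base unchanged) × P(second unpaired base unchanged)] from the emission tables. A result above one suggests that identity promotes pairing. It is only a guide, because transition probabilities also shape the fold.

6. Replace the best-match rule with a search for partners of about 55–80% identity. This change matters most for accuracy, since such partners can lift both measures by around twenty points over folding alone. Sensitivity gains largely vanish above 90% or below 25%. Bin the curated cases by identity to locate our model's useful range.

7. When only exact copies exist, release the single-sequence fold and keep the copy run as a control, because a copy supplies no covariation.

Support for this bias is limited to one grammar, using its most probable parse on short RNAs. The mechanism and any penalty for near copies are inferred, so rely on steps 2–4 to judge our own pipeline.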